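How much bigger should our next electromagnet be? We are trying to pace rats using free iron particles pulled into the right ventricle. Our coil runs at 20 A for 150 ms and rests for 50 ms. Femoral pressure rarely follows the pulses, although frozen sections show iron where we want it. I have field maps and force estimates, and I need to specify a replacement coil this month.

Change your timing before buying anything. A 50 ms rest keeps the iron in the ventricle but probably gives it too little time to loosen and hit the wall afresh. Static force estimates miss this. After steady collection, run 40 ms on and 160 ms fully off. Add no holding current, even though you will lose some particles, because that also nearly abolishes pacing. The minimum rest is unknown, but you can test the diagnosis by switching from your timing to this one without reinjecting. If femoral pressure starts following, the waveform was at fault.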